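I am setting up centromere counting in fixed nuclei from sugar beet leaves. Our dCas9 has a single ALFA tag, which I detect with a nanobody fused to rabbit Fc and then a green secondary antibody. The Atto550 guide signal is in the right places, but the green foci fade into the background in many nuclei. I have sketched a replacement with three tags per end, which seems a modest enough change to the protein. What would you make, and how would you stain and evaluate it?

I would double your proposed arrays to six tags per end. Your sketch should improve on the single tag, but it would deliver only about half the signal available. With two antibody layers, brightness roughly follows copy number from three tags up to twelve. Stop there, since twelve per end produces weaker foci and higher background, possibly because dCas9 works less well.

Have the gene encode six ALFA copies, dCas9, another six copies and a final histidine tag. Join the copies with five-residue glycine-serine linkers to follow the established layout. These have no measurable effect on brightness, so they cannot rescue a shorter array.

Load the purified protein with your crRNA and Atto550 tracrRNA, then do your usual CRISPR-FISH binding, washing, post-fixation and blocking. Keep your nanobody-Fc reagent, the minibody, because directly labelled nanobody gains little if anything from up to six tags. Dilute it 1:500 in 1% BSA/PBS and leave it on for one hour at 37°C in a humid chamber. After three five-minute PBS washes, give the slides one hour at 37°C with Alexa 488 anti-rabbit antibody at 1:100. Repeat the washes, dehydrate, air-dry and mount with DAPI. Treat both dilutions as starting points and titrate them against slides lacking guide.

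To evaluate it, run your current protein alongside at the same concentration and make sure the green foci sit on the red ones. In 25 to 50 nuclei per protein, measure both channels at the foci and in a focus-free part of the nucleus. Calculate (green foci − green background) / (red foci − red background). That allows for differences between slides, but a poorly binding protein can still score well, so also examine the raw intensities and background.

Expect something like five times your single-tag signal, but trust your own comparison. Experience is limited to one plentiful plant centromere repeat, and I would not assume it extends to single-copy loci or living cells.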